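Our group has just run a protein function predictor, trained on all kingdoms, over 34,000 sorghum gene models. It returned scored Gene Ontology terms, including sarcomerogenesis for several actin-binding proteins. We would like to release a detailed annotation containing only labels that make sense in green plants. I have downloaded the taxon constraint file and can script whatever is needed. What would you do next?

Plant curators sometimes use terms that sit beneath, or regulate, terms marked non-plant, so cutting downward from the constraints destroys valid labels.

Work from the bottom instead. Gather all green plants' experimentally supported terms, plus plant-exclusive ones, and include their ancestors. Examine every clash with the constraint file, preserve those reflecting real plant functions, and refresh the ancestors after dropping unsound annotations. Finally, convert outside predictions to the most specific accepted ancestors along all paths. Sarcomerogenesis then becomes actomyosin structure organization, among others. Log the original, and present the substitutes as hypotheses.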